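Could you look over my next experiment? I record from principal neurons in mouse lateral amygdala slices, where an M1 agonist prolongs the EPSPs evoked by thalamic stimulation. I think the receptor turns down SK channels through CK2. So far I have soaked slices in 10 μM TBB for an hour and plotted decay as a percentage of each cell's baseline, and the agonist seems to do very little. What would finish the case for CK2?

First look at your baselines in milliseconds. CK2 inhibitors can slow EPSP decay themselves, even with SK channels blocked, leaving the agonist little room to act. Percentages hide that shift, so your agonist could still be inhibiting SK channels.

Settle it by measuring the current.

1. Incubate slices for at least an hour in vehicle, 10 μM TBB, 10 μM TMCB (another CK2 inhibitor) or 100–200 nM Go6976 (a PKC inhibitor).
2. Use gramicidin perforated patch, with 1 μM TTX and 10 μM XE-991 in the bath.
3. Step from −50 to +10 mV for 100 ms and measure the tail on return. Do this at baseline, in agonist and in 100 nM apamin.
4. Calculate the SK fraction remaining, F = (I_agonist − I_apamin)/(I_baseline − I_apamin).

If CK2 is required, both of its inhibitors should move F toward 1 relative to vehicle. Report confidence intervals, and remember that somatic currents may miss regulation in spines.

The evidence comes from rat hippocampus and labs disagree, so check your neurons by washing TBB on for 20–30 minutes, with and without apamin.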